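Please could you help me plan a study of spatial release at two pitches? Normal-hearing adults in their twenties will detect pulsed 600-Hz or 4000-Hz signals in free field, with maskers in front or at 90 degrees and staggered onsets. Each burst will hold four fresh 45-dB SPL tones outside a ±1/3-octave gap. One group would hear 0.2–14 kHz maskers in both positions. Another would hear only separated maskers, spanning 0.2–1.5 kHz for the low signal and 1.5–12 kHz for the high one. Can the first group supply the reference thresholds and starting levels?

A quick subtraction across those groups would understate release for the narrow maskers, and could even make separation look harmful at 4000 Hz. Thresholds average about 20 dB higher with three octaves of random tones around the signal than with six. A density correction won't rescue the reference: 10 log10(old width/new width), using octaves outside the gap, gives only about 4 dB. Staircases set that way can also begin below threshold.

The cause is unknown, and listeners, practice and tone density could contribute. Using separate groups would mix listener differences into your comparison, so I would proceed as follows.

1. Reserve room for a 20-dB rise, and possibly more for co-located sources. For a first estimate of each narrow, co-located threshold, try four tones with your usual level and timing within a third of an octave of the signal. Begin the staircases above that threshold.
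2. Pilot a few people with co-located sources, interleaving quiet, broadband, narrow and density-matched broadband conditions. Matching requires nine or ten tones, so take its roughly 4 dB of extra total level into account. Remove the allowance only if the gap disappears without matching. If matching closes it, control the tones near the signal.
3. In the main study, interleave both ranges and both positions in every participant, and express thresholds relative to that person's quiet threshold at each pitch.
4. Calculate release as co-located minus separated threshold for each range and pitch.
5. Look for individuals near their quiet threshold before interpreting a small release.

At 600 Hz, expect a few decibels of release with the broadband masker, which leaves most people little masking to escape, and about 30 dB with the narrow one. At 4000 Hz, expect little average release with the narrow masker despite strong masking.

Merge your two groups, and add a narrow, co-located condition at each pitch.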